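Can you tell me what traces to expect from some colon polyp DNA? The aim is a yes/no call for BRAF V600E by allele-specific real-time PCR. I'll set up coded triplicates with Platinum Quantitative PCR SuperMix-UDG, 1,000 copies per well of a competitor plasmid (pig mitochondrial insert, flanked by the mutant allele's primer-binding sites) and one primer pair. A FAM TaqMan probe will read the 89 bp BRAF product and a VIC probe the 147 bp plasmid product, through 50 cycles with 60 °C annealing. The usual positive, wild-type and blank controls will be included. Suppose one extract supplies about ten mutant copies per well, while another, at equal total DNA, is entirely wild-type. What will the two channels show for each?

The main thing to weigh is competition for your shared primers. The plasmid starts with a hundredfold excess, or about 6.6 cycles, and would hide the mutant if it exhausted the reaction before FAM became detectable. That lead is enough to flatten the FAM curve, but the shorter BRAF product should amplify at least as efficiently and has its own probe. A reduced signal seems likelier than complete loss, although a positive control near ten copies is the right one for setting your threshold.

Fifty cycles could also allow mispriming on wild-type DNA. With a reasonably selective primer, however, that product lags well behind, by which time the plasmid has driven the reaction towards plateau. Here the competition works in your favour.

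Expect similar, strong VIC curves for both extracts, crossing threshold at roughly cycle 28 to 31. The mutant extract should also give a later, lower FAM curve, at roughly cycle 35 to 39, with some scatter among triplicates. The wild-type extract should stay flat in FAM, with its normal VIC curve confirming that the reaction worked. A well that is flat in both channels is a failed reaction.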